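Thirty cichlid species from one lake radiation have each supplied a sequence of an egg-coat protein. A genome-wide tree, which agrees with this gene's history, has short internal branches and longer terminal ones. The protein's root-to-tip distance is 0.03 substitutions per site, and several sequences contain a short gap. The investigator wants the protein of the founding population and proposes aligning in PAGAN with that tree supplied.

The procedure follows from how these sequences arose.

An ancestral protein passes down each branch, accumulating substitutions and indels. Indels shift positions, and substitutions erase the similarity needed to match those positions again. Alignment becomes ambiguous when both are plentiful, especially if short internal branches leave each sequence without close relatives.

An aligner may then split homologous residues into separate columns, which probably become spurious ancestral residues. Trouble is expected around one substitution per site from root to tip, with indels approaching 0.05 per substitution. Under those conditions MAFFT L-INS-i or E-INS-i is preferable for roots, and a correct guide tree can worsen the roots from PAGAN and Clustal Omega. That last effect is known from simulations and has no established explanation.

Here, however, the height is 0.03. Expected substitutions along a lineage equal length times height, giving three per hundred residues. Even at 0.05 indels per substitution, we expect only 100 × 0.03 × 0.05 = 0.15 indels per hundred residues. Gaps therefore lie between nearly identical flanks, and reasonable aligners should place them similarly. The ambiguity is absent, so the investigator's proposal is sound.

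1. Align the proteins in PAGAN with the trusted guide tree.
2. Inspect the few gaps for incomplete sequences or annotation errors, and leave the alignment untrimmed.
3. Fit a substitution model and run marginal maximum-likelihood reconstruction on the same tree. At each site, a root residue's posterior probability is proportional to its equilibrium frequency times the likelihood of the observed residues given that root state.
4. Infer presence or absence at gapped positions by likelihood, so that a lineage's private insertion is not assigned to the founder.
5. Report the most probable root sequence with its site probabilities, and confirm that its length resembles those of the living proteins.

There is no need to change aligners for this family.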